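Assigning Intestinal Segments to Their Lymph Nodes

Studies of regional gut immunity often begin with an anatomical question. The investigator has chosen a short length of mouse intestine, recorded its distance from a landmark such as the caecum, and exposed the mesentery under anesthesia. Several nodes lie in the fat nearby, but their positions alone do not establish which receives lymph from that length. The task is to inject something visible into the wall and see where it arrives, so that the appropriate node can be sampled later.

A drainage map reflects the behavior of the tracer as well as the anatomy. It is reliable only if the material both stays within the injected segment and enters lymphatics promptly.

Black Chinese calligraphy ink meets both conditions, marking the node within seconds. India ink and graphite meet only the first and give false negatives. Evans blue and Chicago blue at 2% meet only the second and stain too widely for a clean assignment. Carbon content is therefore no guide to substitution. Binder, aggregation or particle size might distinguish the inks, but this remains untested.

Begin by qualifying the calligraphy ink in the ileum; AMI is a suitable brand. In the absence of an established dilution, use it neat, and require a tight deposit with blackening of a lymphatic and node within one minute.

For mapping, display the nodes and begin recording. Introduce a fine needle, such as 29G, horizontally with its bevel up, and inject 10 µl. A small subserosal pocket indicates placement outside the lumen. Follow the vessel to its node and photograph at one minute. When sound pockets fail to drain, replace the ink first.

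Compare the outcome with this pattern, in which small-intestinal nodes are numbered proximally to distally.

| Segment | Node |
|---|---|
| Duodenum | First |
| Upper jejunum | First and second |
| Lower jejunum | Third and fourth |
| Ileum | Fourth |
| Caecum and ascending colon | Separate large node nearest the caecum |
| Transverse colon | Smaller colonic node |
| Descending colon | Caudal node |

Confirm in other mice by injecting fluorescent antigen at the same location. After 24 hours, flow cytometry should find labeled dendritic cells only in the assigned nodes. Analyze them individually, as pooling can weaken the signal roughly fourfold.

The ranking is qualitative and covers one brand per ink. Lower dye doses, other formulations, other tissues and longer waits may behave differently.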